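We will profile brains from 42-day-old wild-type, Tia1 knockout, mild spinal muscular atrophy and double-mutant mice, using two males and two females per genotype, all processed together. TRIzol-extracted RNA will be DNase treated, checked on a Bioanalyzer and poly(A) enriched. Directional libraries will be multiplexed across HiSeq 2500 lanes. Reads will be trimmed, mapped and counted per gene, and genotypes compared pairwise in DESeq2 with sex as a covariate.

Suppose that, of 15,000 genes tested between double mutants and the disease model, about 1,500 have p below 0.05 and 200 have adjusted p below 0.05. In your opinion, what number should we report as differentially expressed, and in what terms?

Let's start with what chance would give us. If none of the 15,000 genes changed, we would expect about 750 with p below 0.05. Our 1,500 suggests real signal, but up to roughly half of that list could be false. The adjusted list corresponds to a raw cutoff near 0.0007, where we expect about ten false calls among 200.

Now, what else differs between our groups? Sex is balanced and modelled, processing is shared, and multiplexing spreads lane effects across genotypes, so those errors should largely cancel. Normalisation would fail to cancel if losing TIA1 shifted most transcripts in one direction, but that would take a sweeping effect we have no particular reason to expect, and our claim concerns relative abundance anyway.

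We could also have donor-strain DNA travelling with the Tia1 knockout allele, which would not cancel against the disease model. With otherwise matched backgrounds, that might explain a handful of nearby genes, and we can look for clustering around the locus. It would affect how we attribute those differences, but they would still be differences between the genotypes.

So we report 200, saying: "Of 15,000 genes tested, 200 were differentially expressed between double-mutant and mild spinal muscular atrophy brains at a 5% false discovery rate (DESeq2, Benjamini–Hochberg adjustment, sex as a covariate, four mice per genotype)." We give directions and fold changes alongside. The other 1,300 can appear in the full results table as nominally significant only. Some are probably real, but we cannot reliably say which.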